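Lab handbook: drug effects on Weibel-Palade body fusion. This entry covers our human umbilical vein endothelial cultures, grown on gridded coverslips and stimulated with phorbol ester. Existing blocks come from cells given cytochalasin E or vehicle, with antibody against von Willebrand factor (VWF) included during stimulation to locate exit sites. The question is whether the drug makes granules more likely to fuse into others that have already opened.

1. **Prepare four arms.** Run drug and vehicle, each with and without antibody during stimulation. This step matters most. Antibody traps VWF and interacts with treatments that slow release, so the existing blocks cannot isolate the drug's effect. Expect about a tenth of events to be cumulative normally, little change with either agent alone, and roughly half with both.

2. **Label after fixation.** Apply anti-VWF and 10 nm gold without permeabilising. This identifies fused granules without obstructing secretion.

3. **Score serial sections.** Record the fraction of fused granules clearly touching another granule. Single sections miss contacts, and contact remains only a proxy for fusion.

4. **Calculate two differences.** Drug minus vehicle without antibody is the drug's own effect. Subtract this from drug minus vehicle with antibody to obtain the interaction. An increase requiring both indicates obstructed release. An increase without antibody escapes this artefact, but may still reflect impaired release or retrieval.

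5. **Do not infer fusion from persistence.** Cytochalasin alone can leave granules open for minutes while neighbouring sites remain separate. The favoured explanation for the increase is that trapped cargo stalls clathrin-mediated retrieval, leaving fusion machinery behind, although that accumulation has not been shown directly.

6. **Count coated buds.** Include clathrin-coated buds connected to a fused granule in at least one section, and exclude uncoated tubules. Expect them on about a quarter of control granules and on most where cumulative fusion is marked. More buds may mean slower scission.

7. **Block retrieval to test its role.** Give 25 µM Dynasore 15 minutes beforehand and, separately, deplete AP-2. Confirm that transferrin uptake is blocked. Both should increase cumulative fusion. Compare fractions, because depletion increases granule number.

8. **Check fusion order live.** Image fluorescent VWF without antibody. Expect lower estimates, since emptied granules become invisible.

These expectations rest on limited evidence. Repeat all four arms when changing cells or stimulus, especially if the stimulus recruits no actomyosin ring.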